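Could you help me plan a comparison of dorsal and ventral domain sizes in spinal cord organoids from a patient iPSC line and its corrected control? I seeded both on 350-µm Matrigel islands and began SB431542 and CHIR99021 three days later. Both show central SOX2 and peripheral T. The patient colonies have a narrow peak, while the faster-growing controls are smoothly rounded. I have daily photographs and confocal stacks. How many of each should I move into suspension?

Before choosing numbers, look at your photographs from the day induction began. The controls had probably filled their islands, and full islands mostly make domes. Matching stains do not rule this out, as domes usually keep the SOX2 center and T border. Domes may still form organoids, but you could mistake an effect of starting density for one of genotype.

Repeat the seeding, using fewer control cells. Check from the next afternoon, dividing cell-covered area by island area. Induce each line when most islands are at least about half occupied but still have open matrix, matching coverage between lines. Give 10 µM SB431542 plus 3 µM CHIR99021 for three days with daily changes.

Then count protrusions in side views and report their frequency for each line. Detach those colonies gently without enzymes, and keep one per low-attachment well in 20 ng/mL bFGF for six days before measuring domains. Base your sample size on variation among independent batches made this way.

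The density evidence comes mainly from one line, so check both of yours at several coverages.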